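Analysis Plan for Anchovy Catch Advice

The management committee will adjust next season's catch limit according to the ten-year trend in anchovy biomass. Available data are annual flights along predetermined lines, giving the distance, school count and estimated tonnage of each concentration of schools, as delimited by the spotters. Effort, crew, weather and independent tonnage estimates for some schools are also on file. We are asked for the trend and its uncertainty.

The trend depends on whether a distance correction is warranted, so we will settle that first. Crews may subdivide close concentrations and combine distant ones, imitating size-biased detection. Correcting for this would inflate biomass, and could distort the trend if habits changed.

1. We will chart total schools and total tonnage across equal-width distance classes, pooled and annually, because regrouping conserves both. Transect bootstraps will show whether a decline could be hidden.

2. If totals are flat to w, we will adopt a strip transect, with density equal to enclosed tonnage over 2wL for searched length L, and test narrower strips. Otherwise, we will reduce w or model school-level detection.

3. After calibrating spotters against independent tonnages and within-flight counts, we will fit log-link models for tonnage per sighting (gamma) and sighting counts (Tweedie, offset by log effort and log spotter efficiency). Weather covariates will be selected by AIC, and simulated residuals checked.

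4. Predictions at common conditions will be multiplied and summed with area weights. The committee will receive the trend in this relative index, with uncertainty propagated from both models.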